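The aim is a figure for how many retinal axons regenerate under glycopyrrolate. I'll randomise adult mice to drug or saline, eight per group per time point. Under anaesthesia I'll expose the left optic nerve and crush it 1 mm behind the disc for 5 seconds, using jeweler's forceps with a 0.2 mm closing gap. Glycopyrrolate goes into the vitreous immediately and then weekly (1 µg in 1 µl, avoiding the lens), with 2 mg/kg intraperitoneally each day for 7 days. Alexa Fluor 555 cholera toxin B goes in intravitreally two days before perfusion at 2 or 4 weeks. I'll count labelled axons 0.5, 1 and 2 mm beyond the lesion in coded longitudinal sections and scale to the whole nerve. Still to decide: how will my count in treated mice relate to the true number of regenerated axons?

Cholera toxin B labels any axon connected to a transporting ganglion cell, whether regrown or never severed. The count therefore measures regeneration only if the crush is complete.

An adult mouse optic nerve is roughly 0.3–0.4 mm across. Forceps that stop at 0.2 mm leave it at half or more of its original thickness, whereas a complete crush normally uses fully closing tips. Five seconds of this partial compression will probably spare many axons. The nerve contains roughly 50,000, so even 1% sparing contributes about 500, comparable to or greater than the regrowth from many treatments.

Subtracting the saline count would not reliably correct this. If glycopyrrolate helps injured but continuous axons survive or resume transport, that protection would also appear as regeneration.

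The count in treated mice will most likely overestimate true regeneration, possibly many times over, especially at 2 mm. Spared fibres will tend to run straight, show little decline with distance and reach the chiasm by two weeks. The crush should be made with fully closing forceps, preserving retinal blood flow, and validated in a few mice traced immediately and examined at about three days, when no labelled axons should extend well beyond the lesion.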